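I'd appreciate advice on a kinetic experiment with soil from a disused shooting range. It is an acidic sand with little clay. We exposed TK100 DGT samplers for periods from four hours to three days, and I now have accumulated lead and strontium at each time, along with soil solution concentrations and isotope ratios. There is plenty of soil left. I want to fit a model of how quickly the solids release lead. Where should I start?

Lead collected by TK100 can include lead that the resin's own protons drove off the soil. A kinetic fit would count that as natural resupply. Uptake can be roughly triple to tenfold that of Chelex over a day, and your weakly buffered sand may sit near the top. Rerun the series with Chelex, calculate R = cDGT/csolution at each time, and fit those values. Keep the existing series for strontium and isotope ratios, without rescaling its lead. Acidification is probable but unverified, so compare window and bulk pH at each retrieval.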